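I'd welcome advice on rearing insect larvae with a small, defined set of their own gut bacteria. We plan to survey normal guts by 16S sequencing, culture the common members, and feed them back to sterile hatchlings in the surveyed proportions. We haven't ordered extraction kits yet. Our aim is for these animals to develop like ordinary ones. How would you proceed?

Order a DNA kit and calculate your ratios from DNA reads. RNA sounds closer to the living community, yet in onion maggots a mixture modelled on it kills more larvae than going without bacteria does. Modelled on DNA, the same strains give normal survival.

Labs report mixed results on how the two profiles compare, so test your host with three groups: your mixture, the natural community and no bacteria. Count survivors and weigh them. Survival below the germ-free level signals harm. Adopt the mixture if it matches the natural community, and otherwise revise its proportions or membership.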